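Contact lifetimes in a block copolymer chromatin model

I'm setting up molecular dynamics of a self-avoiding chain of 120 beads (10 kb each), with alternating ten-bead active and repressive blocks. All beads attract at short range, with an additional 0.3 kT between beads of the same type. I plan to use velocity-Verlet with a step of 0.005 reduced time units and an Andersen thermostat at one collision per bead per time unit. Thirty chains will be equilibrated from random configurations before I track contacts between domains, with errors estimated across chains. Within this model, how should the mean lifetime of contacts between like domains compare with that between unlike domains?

The extra attraction is small per bead pair, but two touching ten-bead domains make several contacts at once. If roughly three to six must be lost for separation, like domains face an additional barrier of about 1 to 2 kT. That suggests a lifetime advantage of a few fold, although contacts can peel apart sequentially and exchange for others in a compact globule.

The Andersen thermostat does more than set temperature. By randomizing velocities it supplies friction and disrupts momentum conservation, so switching rates depend on collision frequency. Here velocities lose memory in about one time unit, or 200 steps, whereas domain rearrangements should take roughly tens of units or longer. Collisions act identically on both bead types and preserve the equilibrium distribution. Reversing the ranking would require them to favor unlike contacts enough to cancel the energetic difference, and nothing here supplies such a bias. They should mainly rescale both lifetimes, perhaps modestly changing their ratio. The 0.005 step is conventional for ordinary bead-spring potentials.

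The backbone also has a second effect. Consecutive blocks are always unlike and are permanently joined, so a definition based on any touching beads would score them as contacts that never end. These are tethers rather than reversible associations and should be left out of the lifetime average. The remaining pairs are best compared at similar separations along the chain, since nearby blocks reconnect more readily.

For domains that can actually separate, like contacts should have the longer mean lifetime, plausibly by a factor of a few as a rough estimate. The exact ratio depends on the common attraction and the contact cutoff. Absolute lifetimes should be reported in reduced units at the stated collision frequency, but the ordering should hold with the planned thermostat.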